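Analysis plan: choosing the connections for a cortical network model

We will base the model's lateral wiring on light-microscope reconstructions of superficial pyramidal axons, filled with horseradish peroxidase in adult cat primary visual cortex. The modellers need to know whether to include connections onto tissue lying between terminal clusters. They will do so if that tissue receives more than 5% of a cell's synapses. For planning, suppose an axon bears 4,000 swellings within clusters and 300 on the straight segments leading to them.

The choice rests on how many of those 300 swellings are synapses. In these cells, nearly every cluster bouton makes a synapse, whereas roughly half the swellings on linking segments do. The remainder hold mitochondria but lack vesicles. Light microscopy cannot resolve synapses, so a raw tally overstates exactly the pathway under consideration.

1. We will reconstruct each axon at 100× and record cluster boutons, C, apart from linking swellings, L. Very small swellings will be included. Size rather than location may determine which are synaptic, so halving a tally that omits them could undercount.

2. We will assign one synapse per cluster bouton and compute the between-cluster share as fL/(C + fL), for synaptic fractions f from 0.4 to 1. If the modellers need a provisional value, we will try 0.5 first.

3. Where the whole range lies on one side of 5%, we will deliver the range and the resulting decision without further microscopy.

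4. Where it straddles 5%, we will re-section samples of both clusters and linking segments at 60 nm for serial electron microscopy. Each mapped swelling will be scored for vesicles and a postsynaptic density, which removes false counts from the sampled stretches.

5. We will keep those scores separate by swelling size, cell and myelination, because pooling may hide differences, and then recalculate the share with the measured fractions.

The planning axon has 4,120 to 4,300 synapses in all, so the model's total output per cell barely moves. Its between-cluster share, however, runs from 2.9% to 7.0% and passes the threshold at an f of about 0.7. Such an axon therefore goes to electron microscopy. We expect a fraction near one half, giving about 3.6%, and on that result we will advise leaving the between-cluster connections out.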